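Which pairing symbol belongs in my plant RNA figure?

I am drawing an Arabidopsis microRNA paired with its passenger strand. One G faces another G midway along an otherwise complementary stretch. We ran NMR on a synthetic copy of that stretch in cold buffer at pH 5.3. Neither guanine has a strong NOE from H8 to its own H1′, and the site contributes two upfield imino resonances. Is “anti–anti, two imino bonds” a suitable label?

Opposed guanines in a helix often trade syn and anti roles, which can smear out the intense NOE expected from syn. Your observations therefore fit an interconverting Hoogsteen pair, with one bonded imino and one exposed imino kept visible by cold and acid.

Draw that provisionally. To check it, buy a strand carrying N1-methylguanosine at the mismatch, which locks one arrangement, and collect an aromatic carbon–proton spectrum. A C8 displaced some 4 ppm downfield indicates syn. Apply that conclusion to the natural RNA only if the syn imino disappears with little change elsewhere.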